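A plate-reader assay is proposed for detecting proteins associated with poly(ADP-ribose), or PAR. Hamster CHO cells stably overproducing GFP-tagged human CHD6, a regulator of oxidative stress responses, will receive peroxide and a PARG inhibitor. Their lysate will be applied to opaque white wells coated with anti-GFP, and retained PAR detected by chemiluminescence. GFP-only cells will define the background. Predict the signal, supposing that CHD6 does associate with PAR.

Model answer: Light leaking between wells is the usual concern in luminescence, but opaque plates keep it small.

The important point is that the captured protein and the detected molecule come from the same cells, and the first can control how much of the second is made. Any such assay reports abundance and binding together. If the bait depresses synthesis, signal falls even though its ability to bind is unchanged.

The CHD6 wells may therefore read close to background and be scored as negative. The GFP-only wells would give no warning, because they should be dark however much PAR their lysate contains.

In human cells, surplus CHD6 sharply reduces peroxide-induced PAR, probably through antioxidant defenses. Inhibiting PARG, which breaks PAR down, does not restore it. Hamster cells may behave likewise, but this needs testing. Treat both lines with 5 µM inhibitor, with or without 1 mM peroxide for one hour, and blot whole lysates for PAR. Comparable induction would justify the plate assay.

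If the CHD6 line makes little, reverse the capture. Immobilize biotin-PAR on streptavidin-agarose, quench with free biotin, add 2 mg of extract per 5 µL of beads for two hours at 4°C, wash, and blot for GFP. Include GFP alone, biotin-only beads and a known binder such as GFP-CHD4, without whose capture a negative cannot be interpreted.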